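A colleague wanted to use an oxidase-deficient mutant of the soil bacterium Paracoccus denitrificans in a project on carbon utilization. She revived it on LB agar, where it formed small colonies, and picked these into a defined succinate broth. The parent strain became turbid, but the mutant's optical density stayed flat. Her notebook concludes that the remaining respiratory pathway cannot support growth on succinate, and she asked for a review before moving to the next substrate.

A growth curve reflects both a strain's abilities and its response to leaving the previous medium. These cells lost rich nutrients and entered liquid at once, so the flat line cannot yet be attributed to succinate.

Bordetella bronchiseptica retaining only the oxidase Cta1 illustrates the risk. It fails in defined broth when picked from blood agar, but grows much like wild type after passage on the solidified broth. That behavior is unexplained, and the evidence is qualitative and confined to one background. Whether Paracoccus shares it needs testing.

She should prepare her succinate medium with identical supplements and about 1.5% agar, restreak mutant and parent once, and wait for colonies at her usual temperature. Next, she should inoculate broth at equal density from both succinate and LB plates, using three independent cultures each, and measure turbidity and viable counts.

Growth only from succinate plates would implicate the previous medium, with sequencing against the original mutant stock to check for suppressors. Failure by both routes, or on the succinate plates themselves, would support a real defect in this medium.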